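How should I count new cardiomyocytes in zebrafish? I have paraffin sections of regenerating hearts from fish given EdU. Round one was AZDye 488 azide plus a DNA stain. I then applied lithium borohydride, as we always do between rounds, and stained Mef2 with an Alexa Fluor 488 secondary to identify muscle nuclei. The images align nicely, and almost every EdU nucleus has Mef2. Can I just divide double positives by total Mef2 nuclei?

Restain before counting, because your Mef2 image probably shows EdU as well. Unlike Alexa Fluor 488 on a secondary, AZDye 488 clicked onto EdU withstands borohydride, even a second dose. Labeled epicardial, endocardial and blood cells would all look like muscle, inflating your index.

On a neighboring section, use a far-red secondary for Mef2 and add nothing green once you have clicked. If you only own the green secondary, photograph Mef2 first, bleach for 15 minutes in 1 mg/mL lithium borohydride, check that it has disappeared, and click afterward. Bleaching beforehand does not noticeably weaken EdU detection.

This behavior is known only qualitatively, from mouse paraffin sections, so check it in fish. Run your original sequence on a spare slide, omit the Mef2 staining, and image at your Mef2 exposure. The percentage of EdU nuclei that clear your cutoff estimates how often you get a false call. Good Mef2 staining in unlabeled nuclei cannot answer that question, since those nuclei had no EdU to carry over.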